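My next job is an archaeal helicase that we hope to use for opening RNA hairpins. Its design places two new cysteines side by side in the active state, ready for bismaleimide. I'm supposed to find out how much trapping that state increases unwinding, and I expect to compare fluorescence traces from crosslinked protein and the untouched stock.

Could that stock have trapped itself? Geobacillus stearothermophilus PcrA N187C/L409C does, through a spontaneous disulfide. It supports amplification near 65 °C in 10 mM dithiothreitol (DTT), with inhibition only beyond about 50 mM. My enzyme may behave differently, but a partly locked control could hide the gain, so I'll assume one and check.

I'll give untreated and crosslinked aliquots from one batch 0, 10, 50 and 100 mM fresh DTT, keeping enzyme equal and limiting. My baseline will be untreated protein at the dose that slows it most while sparing the crosslinked aliquot.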